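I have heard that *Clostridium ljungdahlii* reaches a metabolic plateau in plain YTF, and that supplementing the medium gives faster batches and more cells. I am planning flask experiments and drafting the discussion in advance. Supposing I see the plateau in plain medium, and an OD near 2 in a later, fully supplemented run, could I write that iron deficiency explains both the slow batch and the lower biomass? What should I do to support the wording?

You can be firm about the plateau. It occurs because YTF provides too little available iron, and adding iron(II) extends the exponential rise and brings the batch to an earlier end. Iron is a likely explanation for the extra biomass too, but that is not established, and a separate, fully supplemented run would not isolate its contribution.

For now, write: "The plateau in plain YTF reflects iron limitation. Iron supply probably also contributes to the higher final OD of supplemented cultures."

To settle the second sentence, split one actively growing preculture into side-by-side duplicates that differ only by 20 µM iron(II), added as 8 mg/L ammonium iron(II) sulfate hexahydrate. Use DSM 13528 with 5 g/L fructose in nitrogen-ventilated shake flasks at 37°C without pH control, where this amount abolishes the plateau and cuts batch time by about half. Record CO₂ transfer rate, OD, pH and sugar until both pairs finish, then confirm any response using iron(II) chloride.

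If iron alone raises the final OD, drop "probably". Otherwise, credit iron only with the faster batch.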